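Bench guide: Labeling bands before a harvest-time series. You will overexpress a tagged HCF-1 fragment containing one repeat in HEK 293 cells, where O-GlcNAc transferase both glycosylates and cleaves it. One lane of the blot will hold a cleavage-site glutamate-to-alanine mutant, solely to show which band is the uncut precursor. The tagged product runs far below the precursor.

Cleavage-site mutants lower upstream glycosylation, so testing whether cleavage affects that modification calls for a docking mutant. This lane only identifies a band, and altered glycosylation cannot bridge so wide a gap.

1. Run the alanine mutant beside wild type, so that their migration is directly comparable.
2. Probe for the shared tag, because it reveals both precursor and product.
3. Accept a slight offset between the upper bands, since the product lies well clear of both.
4. Label the wild-type band nearest the intact mutant as the precursor.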